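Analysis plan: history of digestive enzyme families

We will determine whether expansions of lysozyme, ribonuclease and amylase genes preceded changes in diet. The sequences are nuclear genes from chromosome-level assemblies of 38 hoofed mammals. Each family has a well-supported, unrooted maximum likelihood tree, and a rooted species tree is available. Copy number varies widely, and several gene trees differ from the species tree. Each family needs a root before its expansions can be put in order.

The customary first choice is to reconcile each gene tree with the species tree and take the root requiring the fewest duplications and losses. Reconciliation needs more care in prokaryotic families shaped by horizontal transfer, where the transfer cost should be raised and heavily transferred families are better rooted from branch lengths. Our sequences are ordinary mammalian nuclear genes, for which such transfer is negligible. We will therefore use standard duplication-loss rooting.

For each family, we will place the root on every branch in turn and map each internal node to the last common ancestor of the species below it. We will count the implied duplications and losses at default costs and retain the lowest-scoring root, reporting all ties.

We will repeat this on bootstrap trees to measure root stability. Duplications resting on short or weak branches will be marked as uncertain, since reconstruction error and incomplete lineage sorting can mimic them. The supported duplications will then be placed on the species tree and compared with the branches where diet changed.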